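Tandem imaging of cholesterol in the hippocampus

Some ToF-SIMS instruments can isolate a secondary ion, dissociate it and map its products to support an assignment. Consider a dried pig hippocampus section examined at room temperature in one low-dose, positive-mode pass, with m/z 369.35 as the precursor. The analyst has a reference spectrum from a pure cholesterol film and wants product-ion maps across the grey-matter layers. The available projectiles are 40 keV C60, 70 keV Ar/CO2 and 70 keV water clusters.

A map made hastily with Ar/CO2 could suggest that these layers contain almost no cholesterol. The soft beam seems a natural way to protect a precursor, but product-ion counts depend on how many precursors leave the surface. From dried brain, C60 supplies more of this ion than Ar/CO2, even though it causes more fragmentation. A second analysis stage cannot restore ions that were never formed.

Water clusters are the appropriate starting point because they promote ionisation and make grey-matter cholesterol visible. Select approximately 20,000 molecules per cluster, corresponding to 0.20 eV/u. C60 is a less predictable alternative, excellent on some setups and nearly blind to grey matter on others.

Verify the selection on an expendable section with dissociation switched off. Hold dose constant, record about five grey-matter and five white-matter fields per beam, and compare mean precursor counts per incident ion. The reference film cannot substitute for tissue, as water's lead over C60 on pure cholesterol may not carry over. These rankings also rest on a single instrument model, and they do not transfer to negative polarity.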